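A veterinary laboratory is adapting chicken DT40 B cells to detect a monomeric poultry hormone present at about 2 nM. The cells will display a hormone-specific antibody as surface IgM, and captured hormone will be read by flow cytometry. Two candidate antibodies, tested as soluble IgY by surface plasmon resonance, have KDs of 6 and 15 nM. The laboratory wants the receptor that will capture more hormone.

Question 1. Do these affinities identify the better receptor?

No. Soluble antibodies can rank differently as membrane receptors, even with monomeric antigen and matched expression. Evidence is limited, so test both.

Question 2. What should be measured?

Express both in DT40 cells and compare equal surface IgM levels. Titrate hormone with identical washes, normalizing background-subtracted signals to saturation. Measure the half-life of bound, labeled hormone after adding excess unlabeled hormone.

Question 3. Which result decides?

Higher cellular occupancy near 2 nM decides, supported by slower dissociation, even if the 15 nM clone wins.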